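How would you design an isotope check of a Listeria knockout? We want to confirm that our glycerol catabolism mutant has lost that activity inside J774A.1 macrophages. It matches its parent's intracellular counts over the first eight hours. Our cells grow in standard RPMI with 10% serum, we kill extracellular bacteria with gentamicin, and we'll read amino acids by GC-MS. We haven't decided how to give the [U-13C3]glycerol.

Best answer: A mutant can label poorly just because it grows poorly, but your matching counts dispose of that.

You are hoping to demonstrate an absence, using a probe that a third party has to deliver. If the intervening cell is satisfied by its regular diet, it may scarcely absorb the probe. You then get the blank you expected, regardless of genotype.

For you, that cell is the macrophage, and its diet includes the 11 mM glucose in standard RPMI. Add glycerol to that and expect parent and mutant both to be unlabelled. Viewed alone, even a mutant with plenty of remaining activity would pass as a clean knockout.

Merely lowering the sugar isn't a reliable fix. Healthy J774A.1 cultures with just 2.5 mM glucose can show no glycerol-derived label in either host or bacteria, probably because the host's uptake is suppressed. Leave glucose out altogether, but briefly, as the cells suffer without it.

Grow them as you do now. At infection, wash and switch to glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, and make up your gentamicin medium the same way. Harvest at about six hours, checking viability and counts against a glucose-fed infection. Run parent and mutant together, analysing host and bacterial protein separately. Accept the knockout if the host is labelled in both, the parent reaches roughly 10% excess in alanine, and the mutant's labelling is more than tenfold lower.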